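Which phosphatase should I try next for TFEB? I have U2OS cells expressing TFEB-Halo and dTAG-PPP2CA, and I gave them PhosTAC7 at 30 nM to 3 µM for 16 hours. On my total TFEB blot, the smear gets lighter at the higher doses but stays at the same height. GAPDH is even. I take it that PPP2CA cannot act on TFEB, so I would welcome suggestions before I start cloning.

Keep PPP2CA and change the tags. Chloroalkane bridges such as PhosTAC7 can deplete TFEB-Halo without detectably dephosphorylating it, which fits your lighter, unmoved smear. The same enzyme rapidly dephosphorylates TFEB through a non-covalent bromoTAG-dTAG bridge. Make TFEB-bromoTAG and try 100 nM BDPIC for two hours. Compare cells with matched levels of active dTAG-PPP2CA, inactive H118Q, or dTAG alone, and divide the whole smear by GAPDH to track any loss. Believe a downward shift only if it needs both compound and active enzyme. Revalidate the pairing whenever you change targets.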